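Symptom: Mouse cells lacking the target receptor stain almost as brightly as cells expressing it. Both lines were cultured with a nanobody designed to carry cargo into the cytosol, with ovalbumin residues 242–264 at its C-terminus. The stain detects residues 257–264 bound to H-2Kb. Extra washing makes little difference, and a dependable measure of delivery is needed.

Presentation reports cytosolic entry only when the proteasome has to create the epitope's C-terminus. This fusion already ends there, so it may load surface MHC-I from outside. Extend the native ovalbumin sequence to about residue 277–280, keeping the upstream flank. This adds 13–16 residues, whereas fewer than seven may be processed poorly. These lengths are borrowed from one human HLA epitope, so try several near 4 µM. Keep the construct that stains best after 18 hours at 37 °C while remaining negative after a separate 3 hours at 4 °C.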